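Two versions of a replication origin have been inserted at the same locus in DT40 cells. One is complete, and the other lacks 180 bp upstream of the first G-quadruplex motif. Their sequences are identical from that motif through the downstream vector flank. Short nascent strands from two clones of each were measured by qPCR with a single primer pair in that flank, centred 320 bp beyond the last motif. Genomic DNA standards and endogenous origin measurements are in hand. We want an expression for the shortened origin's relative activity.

A hasty analysis would discount the shortened origin's signal on the grounds that deletions bring primers closer to the motifs, and would thereby introduce an error.

Consider how the signal arises. An origin of strength A produces nascent strands, of which a fraction f(d) covers an amplicon d bp downstream of the last required motif. After calibration and background subtraction, the signal is S = A × f(d). Provided initiation stays anchored to the motifs with the same profile, the ratio between constructs is:

S(short) / S(full) = [A(short) / A(full)] × [f(d short) / f(d full)].

The last factor causes trouble when an edit changes the length between motif and amplicon. Since f is peaked, a shift below 200 bp can contribute roughly twofold, and separate primers at matched distances are then needed.

Here the deletion is upstream. Both distances are 320 bp, so the factor equals one and the shared pair is appropriate. Calibrate it on each line's genomic DNA, subtract background measured about 5 kb away, and normalise to the endogenous origin, allowing for copy number. Divide the shortened origin's mean by the complete origin's mean, and report that ratio with the individual clone values.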